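Infecting mosquito cells with two viruses in succession is meant to reveal whether the first excludes the second. I note that in cells without antiviral RNA interference, the first can wreck the culture. The impressive exclusion that follows probably owes much to a shortage of healthy hosts.

Testing bacterial secretions on mammalian cells has a similar weakness. Some unidentified ingredient of MRS broth harms bronchial cells at doses that bile duct cells tolerate, and the bacteria get blamed. Each time, something harmless in one cell type disables another, and the loss looks specific.

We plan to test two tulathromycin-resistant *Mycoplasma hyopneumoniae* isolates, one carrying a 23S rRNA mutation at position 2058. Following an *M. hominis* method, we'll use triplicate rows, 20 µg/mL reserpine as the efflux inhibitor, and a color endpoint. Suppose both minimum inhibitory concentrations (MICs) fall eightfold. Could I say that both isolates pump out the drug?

We too would be moving an exposure between cell types. Reserpine matches the first virus or the broth, and acid production is the function that needs healthy cells. If that falters, MICs can fall with no pump involved, and I might assign efflux to a mutant whose ribosome explains everything.

So I couldn't say it of either isolate. Reserpine at 20 µg/mL suppresses this species' growth, and nobody has established how much of a shift that creates. I'll switch to 5 µg/mL, which leaves the one tested lineage growing normally yet can lower MICs several hundredfold. Each isolate's reserpine-only well must change color as promptly as its solvent control. Only then will I report a repeatable drop of fourfold or more as supporting efflux.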